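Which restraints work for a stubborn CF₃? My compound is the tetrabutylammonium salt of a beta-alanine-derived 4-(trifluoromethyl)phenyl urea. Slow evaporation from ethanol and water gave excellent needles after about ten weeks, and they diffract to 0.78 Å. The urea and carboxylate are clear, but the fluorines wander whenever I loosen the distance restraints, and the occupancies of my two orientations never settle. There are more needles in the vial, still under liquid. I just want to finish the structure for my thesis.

Ten weeks in wet ethanol stands out, given that you have a basic carboxylate and an NH para to the CF₃. Under those conditions, this type of urea can end up with a carboxylic acid where its CF₃ used to be. Stronger restraints would only disguise a model with ten electrons too many. How often or how fast this happens is not known, and true disorder remains possible, so identify the group first.

1. Keep that liquid. Obtain high-resolution negative-ion electrospray spectra of it, your original solid and a few washed needles, which may have a different composition from the liquor. You are looking for a drop of 23.998 Da from the parent anion.

2. Record a fluorine NMR spectrum if possible. Intact aryl CF₃ appears close to −60 ppm.

3. Take both sets of fluorines out and refine everything else. Count the difference peaks. Two, about 123° apart on a planar carbon, signal carboxyl. Three, about 106° apart at 1.33 Å, signal CF₃, as does a ring of density. The bond from the aryl ring cannot help, being about 1.49 Å in each.

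4. With two peaks, refine unrestrained oxygens. Read 1.21 and 1.31 Å as acid, or about 1.25 Å apiece as carboxylate. Use the map and any 2.5–2.7 Å O···O contacts to position the proton. Inspect your original carboxylate too, because released acid may have protonated it. Then recount the tetrabutylammonium ions and amend the formula.

5. Return to two restrained orientations only when the evidence supports fluorine, and try a mixture only when the needles themselves contain both species.

You are finished when the map is flat, the ellipsoids behave, the charges cancel and the mass fits the spectrum. If the group changed, present the structure in your thesis as a different compound. Fresh salt grown quickly from dry solvent may give the parent. Check any old solutions of sister compounds before measuring them as well.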